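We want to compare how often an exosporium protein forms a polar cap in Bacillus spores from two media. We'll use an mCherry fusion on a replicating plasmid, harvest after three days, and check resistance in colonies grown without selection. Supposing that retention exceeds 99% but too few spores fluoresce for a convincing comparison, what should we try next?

Consider how far your quality check lies from your endpoint. Passing an initial test leaves room to fail every later one, so it gives an inflated forecast. Bacteria with damaging edits in essential genes can still be detected shortly after editing, probably thanks to spare enzyme capacity, and disappear only with further growth.

Resistance would give you similarly premature comfort, since the fusion must still be expressed, mature and remain attached. You could waste weeks tightening selection, or attribute missing caps to the medium. Unlike the editing case, there's no established reason to think that waiting would help.

Try single-copy integration at a neutral locus such as the amylase gene, preserving the native promoter and ribosome binding site. Plasmid fusions can leave many spores dark despite retention like that, through an unidentified cause. Integrated ones are dimmer but typically label over 90%. For each medium, score several hundred brightfield-selected spores against an untagged control, and report the labeled fraction separately from cap frequency among labeled spores.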